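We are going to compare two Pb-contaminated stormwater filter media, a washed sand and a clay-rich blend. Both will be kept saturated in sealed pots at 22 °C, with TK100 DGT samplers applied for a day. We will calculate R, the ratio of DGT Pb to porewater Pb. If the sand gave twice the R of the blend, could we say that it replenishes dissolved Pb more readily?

Best answer: Uneven drying is the usual worry in such comparisons, but saturated, sealed pots take care of that. I would look instead at using a chemically active sampler on materials that differ in their ability to resist it. If a measurement disturbs its sample, the less resistant sample is disturbed more, and that difference can pass for the property under study.

TK100 releases protons as it binds cations. Your blend can probably absorb them better than washed sand can, so the sand may acidify further and give up more sorbed Pb. Both R values could be too high, the sand's especially. You might reject the sand as a leaky medium when the ranking really reflects buffering.

For filter media this is an inference from soils. There, TK100 exceeds Chelex by about three to ten times for Pb, with the largest excess seen in weakly buffered soil. Acidification is the likely explanation, although it is unconfirmed at the sampler face. That spread is wide enough to produce your twofold difference unaided.

Make the comparison with Chelex, deploying it in both media under matching conditions. If you want TK100 for Sr or isotope ratios, run it alongside, and treat its Pb concentrations as ceilings. Don't divide them by a common factor, as each medium may have its own. Claim better resupply from the sand only if its Chelex R is also higher.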